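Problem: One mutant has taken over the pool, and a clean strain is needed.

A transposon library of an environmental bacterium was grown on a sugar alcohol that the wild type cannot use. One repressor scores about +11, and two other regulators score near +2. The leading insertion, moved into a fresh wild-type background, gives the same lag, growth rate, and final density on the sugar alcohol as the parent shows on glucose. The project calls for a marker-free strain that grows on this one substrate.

Most people would first delete the top repressor alone, and that is the right action here.

That choice is risky when enrichment is the only evidence of growth. In a pool where most cells cannot divide, a very slow mutant can earn a huge score while a second repressor still limits its pathway. Under those conditions, it makes sense to build a double deletion alongside the singles. Here, however, the insertion has already been tested in a fresh background, where it supports growth as good as that on glucose. One disruption is evidently sufficient, and the regulators near +2 can be set aside.

Design an in-frame deletion that leaves neighboring promoters and genes intact. Remove the selection marker and sequence across the junction. Then run replicated curves with the sugar alcohol as the sole carbon source, including the wild type and the reconstructed insertion mutant. Confirm that the substrate is consumed.

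Accept the deletion if it matches the insertion strain. If it falls short, check whether the transposon was altering the expression of adjacent genes.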